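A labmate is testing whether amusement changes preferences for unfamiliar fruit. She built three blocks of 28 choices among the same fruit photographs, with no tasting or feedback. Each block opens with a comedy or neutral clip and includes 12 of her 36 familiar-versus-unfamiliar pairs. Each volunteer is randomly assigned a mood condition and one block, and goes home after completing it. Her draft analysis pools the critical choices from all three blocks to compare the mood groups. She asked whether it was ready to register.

The analysis is sound. Dividing critical trials among blocks becomes costly when the same people go through one induction after another while choosing among the same stimuli. Their mood ratings may respond every time, yet the effect on their choices can dwindle, so that later blocks pull down the average. In such a session, the critical trials belong directly after the first induction.

Here, each volunteer completes only one block. The three blocks are parallel versions of a short task, and every critical choice follows that person's first and only clip. Nobody reaches a second induction, so there is no decline across blocks to allow for and nothing to gain by moving pairs into the version labeled first.

She should go ahead with the usual mixed-effects logistic regression, using mood group and task version as predictors and accounting for participants and fruit pairs with random effects. The pooled group contrast can be the primary test, the ordinary power calculation for 12 critical choices per person applies, and the plan can be registered.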